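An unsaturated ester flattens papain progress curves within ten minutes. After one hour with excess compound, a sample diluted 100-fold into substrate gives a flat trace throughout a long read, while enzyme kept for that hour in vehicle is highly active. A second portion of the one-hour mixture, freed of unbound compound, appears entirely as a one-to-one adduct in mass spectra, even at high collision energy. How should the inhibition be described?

Start from E + I ⇌ EI ⇌ EI* → E–I. All three bound forms are inactive, but only EI and EI* can release enzyme on dilution.

Suppose binding is fast and saturating, and the dissociable pool converts to E–I with first-order rate constant c. Its fraction F obeys dF/dT = −cF during preincubation time T. If that pool dissociates fully on dilution, recovery is

R = final rate/equally aged control rate ≈ exp(−cT).

Progress curves can flatten through binding alone, so they need not reveal c. When cT is small, activity returns and an inactivator can pass for a reversible inhibitor. That is when a mild electrophile needs comparing at about 1 and 12 hours.

Here, however, the one-hour sample is already entirely a stable adduct, so F is approximately zero. This agrees with the absence of recovery or upward curvature, and it argues against tight reversible binding. Increasing T could not lower R appreciably, so an overnight incubation would add nothing.

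The ordinary reading stands. Report irreversible inhibition of papain on the timescale measured, after a one-hour preincubation.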